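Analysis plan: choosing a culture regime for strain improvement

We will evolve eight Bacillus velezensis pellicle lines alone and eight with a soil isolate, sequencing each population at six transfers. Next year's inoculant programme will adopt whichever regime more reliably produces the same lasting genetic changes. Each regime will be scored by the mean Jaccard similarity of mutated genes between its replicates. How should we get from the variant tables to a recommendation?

The recommendation will rest on persistent mutations. A gene hit briefly in just one line enlarges the union in J = |A∩B| / |A∪B| without adding to the intersection, so pooling everything can penalise a regime for changes that never last. In B. velezensis pellicles evolved with or without Stutzerimonas degradans, removing single-time-point mutations raises J in both treatments and leaves the coculture advantage nonsignificant. We will check for that risk with our isolate.

After removing ancestral and synonymous variants and those below 5% cumulative frequency, we will build two gene sets per line. One will use all remaining mutations, and the other those detected at least twice, whether fixed or fluctuating. We will report both gaps in mean J, testing each by permuting regime labels among whole lines. We will also restore high-frequency mutations first seen in the last sample to see whether the answer changes.

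A gap that collapses depended on transients. A similar gap that loses significance suggests lower precision. We will recommend a regime for its repeatability only if the persistent sets support it, and otherwise choose on cost and performance.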